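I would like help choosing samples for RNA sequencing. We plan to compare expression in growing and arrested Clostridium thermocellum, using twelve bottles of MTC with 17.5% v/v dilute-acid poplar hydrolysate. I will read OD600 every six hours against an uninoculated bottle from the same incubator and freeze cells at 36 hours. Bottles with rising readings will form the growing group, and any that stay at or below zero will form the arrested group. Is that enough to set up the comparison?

Your arrested group could contain growing cells, which would blur the whole comparison. C. thermocellum can lighten this medium enough to read below the blank, so lost color can hide added turbidity. The evidence is negative readings and visible fading, with no measurement of the color, but it is reason enough to assign the groups differently.

Strongly rising bottles can go straight into the growing group. For a flat bottle, spin a sample alongside the blank and compare both supernatants at 600 nm against water. A clearly negative bottle already has a mismatched blank.

For negative bottles and those with lighter supernatants, try this correction, which is standard photometry but untested here. From time zero onward, keeping samples away from air, read each one whole against water, spin it clear, and promptly read its supernatant at the same path length. Follow whole minus supernatant, and process the uninoculated medium identically. Precipitate also enters that difference, so confirm apparent or borderline gains by cell counts.

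Move bottles with confirmed gains into the growing group, and sequence as arrested only those still flat after these checks.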